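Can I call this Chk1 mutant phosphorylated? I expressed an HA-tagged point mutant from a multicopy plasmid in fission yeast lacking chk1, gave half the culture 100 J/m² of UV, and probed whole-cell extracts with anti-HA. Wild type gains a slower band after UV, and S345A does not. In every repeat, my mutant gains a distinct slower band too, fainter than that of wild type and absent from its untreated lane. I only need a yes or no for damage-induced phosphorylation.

Your mutant's own lane shows a clear, UV-dependent slower band, so score it "yes." Extract blots become unreliable when that band is missing. Only a small fraction of multicopy Chk1 shifts, and a mutation can push it below detection even while wild type remains visible. Such a mutant needs immunoprecipitation and a phospho-S345 blot before anyone calls it negative. Yours is already above the detection limit, the result repeats, and S345A behaves as expected. The fainter signal does not change the call, and the blots you have are enough.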